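A protein that visits the Dictyostelium centrosome for minutes can seem to live there when a tagged version is overexpressed. Antibody staining may agree, possibly by recognising a permanent neighbour, whereas tagging the native gene reveals the brief visit. In general, oversupply can make a protein persist where it should vanish.

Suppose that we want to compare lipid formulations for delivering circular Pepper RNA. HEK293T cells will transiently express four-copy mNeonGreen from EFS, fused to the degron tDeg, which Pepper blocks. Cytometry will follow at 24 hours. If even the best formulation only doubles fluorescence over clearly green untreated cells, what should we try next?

This assay needs a protein to disappear by default, and heavy production can defeat disappearance. The green untreated cells correspond to the permanently labelled centrosome. Their background would compress every comparison, so we might discard a lipid that delivers well.

There is no native gene to tag here, so the remedy is a different promoter. EFS, despite its moderate reputation, lies above the reporter's useful range, probably because synthesis outstrips destruction. Even with expressed circular Pepper it yields only twofold activation, compared with about tenfold for UbC and sixfold for the weaker miniCMV.

Before changing lipids, move the reporter to UbC and test miniCMV alongside, each with and without a Pepper plasmid. Repeat the delivery comparison with the construct that combines a nearly dark baseline with the largest usable rise.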